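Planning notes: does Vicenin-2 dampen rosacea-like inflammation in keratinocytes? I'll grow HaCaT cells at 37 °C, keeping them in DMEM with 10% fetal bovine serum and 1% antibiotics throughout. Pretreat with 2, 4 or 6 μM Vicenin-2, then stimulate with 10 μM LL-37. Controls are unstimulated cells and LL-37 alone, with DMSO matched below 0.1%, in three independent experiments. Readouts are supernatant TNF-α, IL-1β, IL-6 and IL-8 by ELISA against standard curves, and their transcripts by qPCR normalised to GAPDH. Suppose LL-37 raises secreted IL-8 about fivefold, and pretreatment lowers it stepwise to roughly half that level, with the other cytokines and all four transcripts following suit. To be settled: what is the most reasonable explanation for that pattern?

The first alternative I would consider is cell loss, since fewer cells secrete less cytokine and LL-37 can damage membranes at 10 μM. However, your 10% serum considerably blunts that toxicity, and a few micromolar of a flavone glycoside is unlikely to kill half the culture. Cell loss alone also would not lower transcripts normalised to GAPDH. Similar RNA yields across treatments would support this.

Vicenin-2 could instead intercept LL-37 in the medium. With at most 6 μM compound against 10 μM peptide, that would need tight binding despite abundant serum protein, which there is little reason to expect. Interference with the ELISAs is less plausible still, because it would not reproduce the pattern in qPCR.

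The most reasonable explanation is that Vicenin-2 dampens the LL-37-induced inflammatory response in a concentration-dependent way, lowering cytokine mRNA and therefore secretion. IL-8 falls from about fivefold to roughly 2.5-fold over baseline, so suppression is substantial but partial. Reduced NF-κB or MAP kinase signalling would fit, although these measurements do not identify the target or establish benefit in rosacea itself.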